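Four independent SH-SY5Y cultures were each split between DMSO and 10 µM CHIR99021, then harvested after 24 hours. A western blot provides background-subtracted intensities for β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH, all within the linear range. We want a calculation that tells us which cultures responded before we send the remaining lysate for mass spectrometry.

A band's intensity is I = k × L × A, where k is detection efficiency, L is the amount loaded and transferred, and A is the protein's abundance.

Dividing by a stable protein in the same lane cancels L. Dividing by vehicle on the same blot cancels the detection factors:

F = (I/I_GAPDH)treated ÷ (I/I_GAPDH)vehicle.

Requiring F(total GSK3β) = 1 would assume that inhibition leaves A untouched. However, this exposure can lower GSK3β abundance, so successful cultures could fail that test.

It also follows that the phospho/total ratio changes by F(phospho)/F(total). If, hypothetically, these are 1 and 0.8, the ratio rises 1.25-fold without any added phosphoprotein. Report both terms, and keep Ser9 out of acceptance, since the drug does not need it.

Inhibition slows β-catenin destruction, so accept cultures with comparable loading and F(β-catenin) above a cutoff, allowing GSK3β to fall. The algebra supplies neither that cutoff nor the size of any fall. Set the cutoff beyond vehicle variation using independent pilots, ideally confirmed with a Wnt reporter, and verify that they pass while vehicle-only comparisons fail.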